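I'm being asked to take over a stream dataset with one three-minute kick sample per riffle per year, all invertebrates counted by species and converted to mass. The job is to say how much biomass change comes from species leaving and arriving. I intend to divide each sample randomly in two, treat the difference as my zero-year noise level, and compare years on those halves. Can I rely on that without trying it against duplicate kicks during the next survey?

No. Halves contain no between-year decline, but their agreement with field replicates is known only from small suction-sampled grassland plots at one site. Splitting a tray of animals misses any noise from clumping on the streambed, which I could mistake for turnover.

I'll take two kicks in several riffles, pool each pair and split it randomly many times. If the losses and gains between real kicks fall inside the range from the splits, I'll proceed with halves. If they consistently exceed it, my baseline will come from true replicates.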